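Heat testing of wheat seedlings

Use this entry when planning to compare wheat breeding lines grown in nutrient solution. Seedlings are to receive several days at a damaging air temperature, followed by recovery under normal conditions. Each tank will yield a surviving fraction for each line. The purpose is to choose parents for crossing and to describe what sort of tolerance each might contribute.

Most people would begin by heating every line at the chamber's default humidity and ranking the survivors. That identifies the winner under those settings, but may misdescribe its tolerance. In hydroponic Zhonghua 11 rice, shoots dehydrate during days at 42°C, and saturated air improves survival and narrows a water-conserving mutant's lead. This is not established for wheat, so start with a small comparison.

1. Choose a reference line and a treatment that kills some but not all of its seedlings. This leaves room for survival to move either way.

2. Heat replicate groups at 65% relative humidity and near saturation, at the same air temperature. This is the step that decides the size of the main experiment. Control and record humidity throughout, and replenish the solution daily so that supply is never limiting.

3. Log leaf and solution temperatures. Humid air can reduce evaporative cooling, so equal air temperatures need not mean equal heating.

4. Score both groups after the same recovery period, such as ten days. A difference in either direction counts as an effect of humidity.

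5. Prepare to measure leaf water if the groups differ, since a smaller gap between lines cannot alone demonstrate water retention. Sample through at least 36 hours to allow for slow divergence. Weigh leaves fresh, after soaking overnight, and after drying. Calculate relative water content as 100 × (fresh − dry)/(soaked − dry).

6. Set up the main trial according to the result. If survival is similar in the two atmospheres, compare the breeding lines at one controlled, recorded humidity. If it differs, test every line at both, adjust the duration so that neither treatment gives nearly complete survival, and use leaf water together with survival to choose and describe the parents.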